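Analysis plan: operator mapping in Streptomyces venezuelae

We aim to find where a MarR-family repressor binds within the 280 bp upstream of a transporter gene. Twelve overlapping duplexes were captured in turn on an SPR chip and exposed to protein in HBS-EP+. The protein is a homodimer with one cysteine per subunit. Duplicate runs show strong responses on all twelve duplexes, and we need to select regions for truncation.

Ordinarily we would rank the probes and suppress background by dilution, salt or competitor, but that leaves oxidation untested. A lone cysteine can join neighboring dimers, and their extra mass may bury the operator signal. We will therefore first pre-reduce the protein and repeat the screen with fresh 1 mM DTT in running and dilution buffers, changing nothing else. If binding narrows to a few duplexes, those go forward. Otherwise, we will examine electrostatics, aggregation and surface binding. Because evidence for this mechanism is limited, we will check for DTT-sensitive larger species by nonreducing SDS-PAGE.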